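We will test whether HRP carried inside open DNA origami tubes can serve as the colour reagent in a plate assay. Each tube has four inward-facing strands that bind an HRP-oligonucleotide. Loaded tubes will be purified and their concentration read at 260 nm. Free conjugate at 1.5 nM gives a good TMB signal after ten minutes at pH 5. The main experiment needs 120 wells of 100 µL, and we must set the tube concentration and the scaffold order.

The usual approach would be to use 1.5 nM tubes, but this assumes that a mole of tubes performs like a mole of free enzyme. DNA absorbance counts empty tubes, and confinement may also affect catalysis. Even with four capture strands, open tubes at pH 5 can be about fivefold less active with oPD and weaker still with TMB. Yet HRP in well-loaded closed cages can reach nine to ten times the free turnover with ABTS at pH 7.5. Evidence is mixed and the reason is untested, so we will measure our own tubes before fixing quantities.

1. We will prepare three independent loadings and test each at 0.1, 0.3, 1, 5, 10, 20 and 40 times 1.5 nM in the final TMB mixture.

2. The reference will contain 1.5 nM free conjugate plus empty tubes unable to capture it, with matching pH, salts and solvent.

3. Tubes lacking capture strands will go through loading and purification. If they give appreciable colour, we will improve purification first, because leftover free enzyme can dominate the signal.

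4. From blank-corrected initial slopes in the range proportional to concentration, we will calculate r = (tube slope / tube concentration) / (free slope / free concentration).

5. The working concentration will be 1.5 nM / r, with no further occupancy correction because r already includes it. We will confirm the colour at ten minutes. Extra TMB is unlikely to rescue a weak signal.

6. The main experiment will need (1.5 / r) × 100 × 120 / 1000 = 18 / r pmol. We will add about 35 pmol for the pilot, plus controls and repeats, and divide by purification recovery.

If scaffold must be ordered first, we will provisionally budget for 15–30 nM, or 180–360 pmol before additions and losses. This is an unmeasured allowance that the pilot will replace.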